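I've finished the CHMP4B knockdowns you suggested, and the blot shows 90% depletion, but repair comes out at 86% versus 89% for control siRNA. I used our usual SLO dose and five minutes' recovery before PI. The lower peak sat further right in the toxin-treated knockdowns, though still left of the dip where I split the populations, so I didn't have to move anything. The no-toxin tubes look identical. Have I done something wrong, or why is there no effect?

Nothing suggests a bench mistake, but your gate may be hiding an effect: that shifted lower peak. Cells that reseal slowly or incompletely can admit a little PI yet still fall below the dip and count as repaired. Identical no-toxin tubes argue against baseline leakiness or autofluorescence.

Start with your existing files. Move the gate to the upper edge of the no-toxin peak (about its 99th percentile, excluding dead cells) and hold it fixed. Report intermediate and fully bright cells separately. Take the median PI intensity of the lower population and normalize it to the matching no-toxin tube. Tighter gating doesn't reveal a defect in every system, so check that any difference holds across independent experiments and by imaging attached cells.

There are three explanations worth testing:

- Most likely, repair is slower but nearly finished by five minutes. Stop repair on ice at 0, 1, 2, 5 and 15 minutes, then add PI, keeping the time from dye to acquisition constant. A gap that closes indicates delay, while a lasting shift suggests persistent leak.
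- Your usual dose may be too mild to overwhelm other repair routes. Try half, twice and four times that dose at one to two minutes' recovery, with calcium-free controls to check that both groups are equally injured.
- Residual CHMP4B or its paralogs may suffice. If gating, timing and dose reveal nothing, try co-depleting CHMP4A or briefly expressing dominant-negative VPS4, watching for toxicity.

Add counting beads, since cells that disintegrate vanish from the percentages and flatter the knockdown. If the shift repeats, confirm it with a second siRNA or a rescue before attributing it to CHMP4B.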